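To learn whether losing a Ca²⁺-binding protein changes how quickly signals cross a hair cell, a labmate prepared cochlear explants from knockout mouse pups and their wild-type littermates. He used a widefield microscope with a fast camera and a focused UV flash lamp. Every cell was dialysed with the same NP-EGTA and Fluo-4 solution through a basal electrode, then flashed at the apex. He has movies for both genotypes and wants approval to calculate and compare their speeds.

Using one internal solution looks like good control, but it could hide the difference he wants to measure. Whole-cell recording washes out soluble native buffers, possibly including his protein. It also continually introduces unphotolyzed NP-EGTA, which binds Ca²⁺ and probably drains signals heading toward the electrode. Spread in that direction can drop to around a third of its intact speed, and he cannot assume that both genotypes are affected equally.

He should repeat the experiment with ester loading and no electrode, as follows.

1. Dissolve NP-EGTA AM and Fluo-4 AM separately in DMSO at 4 mM.
2. Immediately before loading, bring each to 20 µM in DMEM supplemented with 250 µM sulfinpyrazone, which reduces dye export.
3. Incubate both genotypes side by side at 37°C for 40 minutes. Give three L-15 washes and record straight away at room temperature.
4. Restrict the UV to about 5 µm at one end of an intact cell. Begin near 5 ms, or at low energy if the lamp's duration is fixed, and increase only until the far end gives a measurable signal. Move to a confocal if surrounding cells contaminate the camera image.
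5. Convert every pixel to (F − F₀)/F₀, where F₀ is its average before the flash. Display this by axial position and time, then fit distance against half-rise time. The slope estimates speed.
6. Reduce the flash if bigger responses have longer plateaus, a sign of saturation. Flag any late spatial peak away from the flash site, since it may reflect store release.

Cytoplasmic concentrations will be unknown, so genotypes and directions must be compared within batches and at similar response sizes. Some added buffering also remains.

Support for the sink explanation is indirect and thin, but his existing movies will let him check whether the two preparations disagree. If he later needs currents, he can combine esters with perforated patch to limit exchange.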